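A protein blot is meant to tell you how much protein a sample holds. Yet one antibody against the lipid carrier ApoE responds poorly when the protein carries sialic acid sugars, possibly because they obstruct its site. Secreted ApoE can carry more of them, so it reads low until you digest them away.

Vaccine researchers meet something similar when they stain cells for HIV envelope protein. A sugar chain can shield the spot that their antibody recognises, and a plentiful protein barely registers. Antibodies aimed elsewhere reveal it. In both cases, weak binding need not mean little protein, since the sites may simply be out of reach.

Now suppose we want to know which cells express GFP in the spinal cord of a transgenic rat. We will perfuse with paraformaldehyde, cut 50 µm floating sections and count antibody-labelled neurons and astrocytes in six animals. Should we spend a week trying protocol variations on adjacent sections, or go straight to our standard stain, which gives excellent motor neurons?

We would be comparing unlike cells through one antibody, after a treatment that chemically alters proteins. Wherever sites get covered, some targets can slip below detection while others remain obvious. Here GFP corresponds to the ApoE or envelope protein, and fixative crosslinks to the sugars. Which cells suffer is something we know from mouse brain: astrocytes can stain weakly beside bright neurons although both express GFP, probably because of masking. In rat cord that is only a suspicion, but it could make broad expression look neuronal.

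So take the week. Our suspected cover is no sugar, so we use heat in place of an enzyme. Before blocking, hold one set of sections at 80°C for 15 minutes in 0.1 M Tris, pH 8.0, with 50 mM glycine. Leave their neighbours unheated, include transgene-negative cord in both sets, and image identically. If heating raises the fraction of astrocytes labelled while negative cord stays blank, heat the sections from all six rats.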